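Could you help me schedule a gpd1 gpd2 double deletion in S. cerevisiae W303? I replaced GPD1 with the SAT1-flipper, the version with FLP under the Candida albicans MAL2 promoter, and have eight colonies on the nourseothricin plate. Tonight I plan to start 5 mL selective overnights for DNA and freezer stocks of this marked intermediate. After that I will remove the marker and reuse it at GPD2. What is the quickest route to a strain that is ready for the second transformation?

Change tonight's step, because the rest of your schedule depends on it. S. cerevisiae carrying this cassette grows poorly in nourseothricin broth, although it grows on selective agar. Your overnights could leave you short of cells or persuade you to discard correct deletions.

Leaving out the drug has its own cost. The MAL2 promoter leaks in this yeast even on glucose, so cells that have lost the marker can accumulate. Use plates until the intermediate is banked.

1. Streak all eight clones and the parent on YPD agar with 10 or 75 µg/mL nourseothricin. Use a dose that stops the parent while the clones grow well. The 100 µg/mL used for natMX may not suit.
2. Allow two to three days at 28–30 °C.
3. Spread one colony per clone over about 2 × 2 cm of fresh selective agar, and allow another one to two days.
4. Scrape cells into 15% glycerol for −80 °C storage and into water for DNA extraction. Revive these stocks on selective plates.
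5. Confirm both junctions by PCR. A mixed population also passes that test, so use flanking primers to look for the shorter excision product.
6. Grow a verified clone overnight in drug-free YP-maltose at 28 °C, then plate on YP-maltose for three days.
7. Streak colonies on YPD with and without 10 µg/mL nourseothricin. Confirm excision in a sensitive clone by PCR, and transform that clone to delete GPD2.

Budget roughly two weeks, and return to plates for the second round of transformants.

The broth problem is a qualitative observation in W303, and its size and dependence on dose are unknown. Continual excision is the likely but untested cause. The patch timings are practical suggestions, so look at the growth before harvesting.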